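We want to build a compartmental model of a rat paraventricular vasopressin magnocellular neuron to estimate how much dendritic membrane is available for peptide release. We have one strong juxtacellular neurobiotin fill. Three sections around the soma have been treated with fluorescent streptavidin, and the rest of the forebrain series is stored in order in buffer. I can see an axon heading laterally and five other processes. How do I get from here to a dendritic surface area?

Your area depends most on which of those five are really dendrites. These cells can have two to four axon-like processes, and any you mislabel will add false dendritic membrane.

1. Complete fluorescence imaging first, including vasopressin and, on candidate axons, vesicular glutamate transporter 2 (vGluT2).

2. Streptavidin occupies the tracer in your three sections, so give them biotinylated peroxidase alone (1:100) overnight, complete avidin-biotin complex for an hour, and then diaminobenzidine. Otherwise treat sections alike so that shrinkage matches.

3. Inventory all outgrowths of the soma and proximal dendrites at 100×, across adjacent sections. Follow every one to its tip before assigning it.

4. Sort the non-dendritic ones. Beaded fibers rounding the fornix toward the median eminence are main axons, and you may find two. Their offshoots, even beside the soma, are collaterals. Independent processes are axon-like if they carry vGluT2, keep their caliber over long distances, or ramify widely into thin beaded strands. Beading alone is insufficient, so give short, finely beaded dendritic offshoots their own color and leave them unclassified.

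5. Develop alternate sections outward until label ends, then those between. The span may exceed a millimeter. Inspect the preoptic area, amygdala, lateral habenula and the route beside the third ventricle toward the suprachiasmatic nucleus.

6. If a fiber vanishes at the fornix, stria medullaris or internal capsule, search the tract and its targets. Draw any gap and call the link inferred.

7. Photograph each origin through focus, because tracer can enter a touching neuron's process. Accept continuous tubes and reject dots of endogenous biotin.

8. Tabulate origins and branch points by class as minimums. Sum π × diameter × length over dendritic segments for your area. Give all results with and without the unclassified processes.

This anatomy rests on few cells, without confirmed initial segments, so let your own tracing decide how many axon-like compartments the model gets.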